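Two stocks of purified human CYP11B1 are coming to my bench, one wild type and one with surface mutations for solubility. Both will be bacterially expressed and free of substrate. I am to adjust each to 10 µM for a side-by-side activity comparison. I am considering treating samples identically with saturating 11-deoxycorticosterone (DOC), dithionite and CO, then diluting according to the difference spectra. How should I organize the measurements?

Identical treatment will not guarantee matched stocks. Both wild-type and surface-mutated CYP11B1 undergo only partial reduction by dithionite when saturated with DOC. A CO assay run that way can fall below the true concentration by an amount I cannot predict, and I have no grounds to assume the errors would cancel. An undercounted stock would look more active than it is.

I will prepare two cuvettes per protein, each with a 1 cm path and about 1 µM enzyme at room temperature. My buffer will be 50 mM potassium phosphate (pH 7.4) containing 20% glycerol, 150 mM NaCl and 0.05% Tween 20.

The first cuvette gets 400 µM DOC and no reductant. Once I see the high-spin maximum near 392 nm, I can estimate µM as A393 / 0.096, using the general coefficient for high-spin P450.

The second gets no steroid at all. It receives 5 mM Cymal-5, then dithionite, then CO under the hood, with an absolute scan after each. This is the key substitution, since Cymal-5 yields more CO complex than DOC does.

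Then I will judge each protein separately. Wild type goes over fully to the 448 nm form in Cymal-5. A surface mutant can produce some inactive P420 as well, so I must look closely around 420 nm. I will also check near 392 nm for enzyme that has escaped reduction.

To get the CO concentration in µM, I will subtract the scan taken just before gassing and divide ΔA450 − ΔA490 by 0.091. That figure counts only as a floor until the spectrum shows complete conversion without P420 and the first cuvette agrees.

The Cymal-5 samples will go to waste afterward. The detergent shifts the spin state as substrate does, and it could conceivably affect the rates.

If both proteins pass, I will make the 10 µM stocks from the dilution-corrected CO values. If either fails, I will make both from the A393 estimates.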